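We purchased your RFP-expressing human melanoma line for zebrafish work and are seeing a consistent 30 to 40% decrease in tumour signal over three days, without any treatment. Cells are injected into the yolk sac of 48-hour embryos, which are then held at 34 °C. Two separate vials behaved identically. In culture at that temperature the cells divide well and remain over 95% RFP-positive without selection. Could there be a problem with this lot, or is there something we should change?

A faulty lot is unlikely, given that the cells divide and stay RFP-positive at 34 °C. The likeliest cause is the injection site. The yolk offers little matrix or blood supply, and melanoma cells can decline there yet grow well elsewhere in the fish. Yolk results vary between labs, so confirm this with the two-site test below.

I would first try the perivitelline space, injecting about 300 to 500 cells in 2 to 5 nL. Use cultures at 70 to 80% confluence, confirm over 90% viability, and inject within an hour or two of harvest. Resuspending in PBS with 2% PVP reduces clogging.

If the signal still falls, consider these causes in order:

- Your baseline may be too early. Damaged cells still fluoresce just after injection and disappear overnight, so sort out poor grafts at 24 hours and normalise each larva to that time point.
- The measurement may be losing signal. Grafts compact or sink into the yolk, and both fish and melanoma pigment absorb light. Keep exposure and orientation fixed, measure integrated intensity as well as area, and use casper embryos or 0.003% PTU from 24 hours post fertilisation.
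- Macrophages and neutrophils may be clearing the cells. Co-injecting clodronate liposomes, with PBS liposomes as the control, tests the macrophage contribution. You can also compare a tolerated dose of dexamethasone with vehicle, though its broad effects mean a rescue only suggests immune clearance.

The quickest way to separate these is to inject one suspension into yolk and perivitelline space, about 25 embryos each, and image daily. Plate the leftover cells too, since poor attachment next morning points to handling. An early drop followed by a plateau suggests injection losses, while a continuing decline only in the yolk implicates the site. To check the imaging, dissociate a few larvae on days 1 and 3 and count RFP-positive cells.

If neither site supports growth, try the pericardial space or hindbrain ventricle. A modest, reproducible decline can also still support drug testing against matched vehicle controls. Should the cells fail at every site while another line grows in the same clutch, send us the lot number, passage number, images and a recent mycoplasma result so we can investigate.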